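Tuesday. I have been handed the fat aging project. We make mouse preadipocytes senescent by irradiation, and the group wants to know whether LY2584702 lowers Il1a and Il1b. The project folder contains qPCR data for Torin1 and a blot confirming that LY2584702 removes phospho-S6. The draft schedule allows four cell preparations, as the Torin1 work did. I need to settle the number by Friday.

Ordinarily I would reuse the Torin1 effect, but that probably promises too much. In RAS-senescent human fibroblasts, this drug removes phospho-S6 while hardly lowering either transcript, so our blot establishes only drug activity. That evidence covers one model, and my cells need their own pilot.

I will provisionally assume a 20% drop, or 0.32 cycles, accepting that there may be none. Splitting preparations between vehicle and drug will give me s, the standard deviation of paired ΔCt differences. I then need about 9.5(s/0.32)² + 3 preparations, which means 18 if s is 0.4.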